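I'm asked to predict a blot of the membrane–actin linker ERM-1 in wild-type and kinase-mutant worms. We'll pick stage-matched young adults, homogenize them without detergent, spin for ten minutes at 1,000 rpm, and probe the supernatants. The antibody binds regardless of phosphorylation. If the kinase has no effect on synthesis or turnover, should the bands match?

The obvious worry is that altered phosphorylation changes detection, but this antibody is indifferent to it.

What concerns me is reading one fraction as the whole. When recovery depends on attachment, anything that alters attachment alters the apparent amount. Cells that cross a migration membrane and then drop off go uncounted for this reason.

Our uncounted compartment is the pellet, so the bands needn't match. More sedimenting ERM-1 would weaken the mutant band, and less would strengthen it, falsely suggesting altered turnover.

Even this mild spin can pellet enough membrane-associated protein, depending on genotype, to imitate a twofold loss. I'll treat it as fractionation, resuspending each pellet to its supernatant's volume and loading equal volumes. I'll also boil about 100 adults in 60 µl of SDS buffer, uncleared. Those are the lanes I expect to match.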